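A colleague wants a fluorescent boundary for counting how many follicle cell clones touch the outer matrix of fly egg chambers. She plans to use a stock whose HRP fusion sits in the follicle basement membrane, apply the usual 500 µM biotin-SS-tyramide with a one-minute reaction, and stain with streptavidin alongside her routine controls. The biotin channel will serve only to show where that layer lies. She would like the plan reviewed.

The plan is sound. With an apical or lateral bait, I would ask for less tyramide or an earlier quench, since this recipe then marks mostly basement membrane, far from the intended site. Her fusion is already in that layer, and the usual reaction marks it as she intends. The staining would not identify the fusion's molecular neighbours, but she only needs a boundary. Titration would add work without changing her answer. She should keep her no-enzyme and no-substrate controls and go ahead at 500 µM for one minute.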